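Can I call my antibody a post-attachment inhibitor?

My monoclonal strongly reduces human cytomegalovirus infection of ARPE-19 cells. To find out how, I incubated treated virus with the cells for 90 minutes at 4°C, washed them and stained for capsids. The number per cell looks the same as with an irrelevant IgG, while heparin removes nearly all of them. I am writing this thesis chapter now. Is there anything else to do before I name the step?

Cytomegalovirus attaches in stages, and chilled cells may show you little beyond the first tether to heparan sulfate. Your heparin control validates only that tether. An antibody could leave it intact and still cost the cells half their particles at 37°C, so you need a warm measurement.

Incubate virus carrying separate capsid and envelope labels with buffer, antibody or irrelevant IgG for two hours at 37°C. Use each mixture for cold binding, warm binding and infection. For warm binding, give cells the virus at 37°C for 20 minutes, switch to medium with the same treatment, and fix after another 100 minutes. Skip protease stripping and count every particle.

A is particles per cell, treated over control. P is the same ratio for the fraction of capsids lacking envelope. Low A suggests weakened stable attachment, whereas normal binding at both temperatures with low P supports blocked penetration.

Evidence for this discrepancy is thin, and early time points will help exclude degradation. Meanwhile, write that cold binding was not reduced and stable attachment at 37°C remains untested.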